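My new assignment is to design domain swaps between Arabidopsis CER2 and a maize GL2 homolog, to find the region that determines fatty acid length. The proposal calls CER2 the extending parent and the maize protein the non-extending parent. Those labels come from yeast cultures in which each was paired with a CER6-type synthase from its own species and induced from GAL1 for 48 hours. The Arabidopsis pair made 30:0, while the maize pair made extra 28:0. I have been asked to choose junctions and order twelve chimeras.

Before choosing junctions, I need to know that the parents really differ in the trait I am mapping. The maize label rests on a missing peak under one regime. Maize pairs can merely boost existing products under GAL1 and still make 30:0 under GPD. The Arabidopsis result shows that we can detect 30:0, but it does not show that these conditions suit maize proteins. If both parents extend, twelve chimeras might only map sensitivity to culture conditions. The order can wait while I retest them.

First, I will put the accessory genes and synthases behind GPD (TDH3) on high-copy plasmids. I will test each accessory protein with each synthase, since the chimeras will need a common partner.

Second, I will transform a wild-type diploid that retains its own elongase. Moving to a deletion haploid could give me another false negative, which a good western blot would not expose.

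Third, and most important, I will grow triplicate cultures in selective glucose medium at 30°C for the full 72 hours, including empty-vector and all single-gene controls. Swapping only the promoter is not a fair test, because the contributions of promoter, carbon source and time have not been separated.

Fourth, I will verify trace detection of 30:0 and longer with standards, and tabulate quantity apart from length. A parent extends if its pair yields a longer product found in none of its controls.

Fifth, I will confirm each call in another diploid.

If the maize protein extends, the proposal needs a new premise. If it still fails across regimes and hosts while CER2 succeeds with the same synthase, I can design the swaps, describing the trait as extension under those stated yeast conditions. Any region I identify will still need a complementation test before I claim that it controls length in plants.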